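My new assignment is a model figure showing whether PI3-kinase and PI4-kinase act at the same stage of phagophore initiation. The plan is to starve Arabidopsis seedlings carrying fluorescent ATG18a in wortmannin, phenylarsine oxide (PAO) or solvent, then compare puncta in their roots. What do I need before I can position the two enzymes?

Two equally diffuse images need not mean the same block. Under PAO, tagged ATG18a looks cytosolic in starved roots while some still sediments with crude membranes. For wortmannin, I have to find out. So I will fractionate matching roots from every treatment, blot total, soluble and pellet ATG18a with fraction markers, and test ATG8 lipidation independently. An inhibitor that lowers puncta and pellet signal without lowering the total impairs recruitment or retention. Where those readouts split, I will show both and leave that kinase unplaced in the figure.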